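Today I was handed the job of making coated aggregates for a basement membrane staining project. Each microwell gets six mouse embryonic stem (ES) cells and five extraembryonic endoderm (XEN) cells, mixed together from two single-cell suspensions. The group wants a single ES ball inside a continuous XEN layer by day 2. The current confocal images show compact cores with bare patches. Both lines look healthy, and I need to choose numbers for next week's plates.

My first thought is to add more XEN cells. Before doing that, I should recall when it backfires. In mixtures that also contain trophoblast stem cells, XEN and trophoblast compete for the ES surface, and XEN binds more strongly. About five XEN cells leave room for trophoblast to attach, while about ten can enclose ES and shut it out. Sorting mostly ends within a day, so that arrangement tends to persist. Labs have had mixed results with this, and I would check it by titration if we ever added trophoblast.

My wells contain only ES and XEN cells. There is no third partner to exclude, and enclosure of ES is exactly what the group wants. I can raise the dose in the usual way.

1. I will keep ES at six cells per microwell, so that the surface needing a coat stays comparable.

2. I will seed five, eight, ten and fourteen XEN cells per microwell, retaining five as the current reference. I will count both suspensions carefully and mix them well before spinning.

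3. I will stain both lineages on days 1 and 2. A closed coat on day 1 will be welcome.

4. I will examine full confocal stacks, because a single section can miss a hole. For each aggregate, I will record whether there is one ES core, whether the coat is continuous, and whether XEN has piled into clumps.

5. I will score many wells at each dose, since random loading means that some receive far fewer cells than the average.

6. I will choose the lowest dose that reliably gives a complete single layer, and confirm it with a fresh passage before making the staining plates.

I expect around ten to be a sensible starting choice. If bare patches remain at the top dose, I will check XEN viability and attachment.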